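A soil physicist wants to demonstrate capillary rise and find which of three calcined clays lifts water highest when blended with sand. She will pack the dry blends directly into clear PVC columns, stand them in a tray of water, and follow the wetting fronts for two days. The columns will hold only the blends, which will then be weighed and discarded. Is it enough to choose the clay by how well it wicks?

The answer follows from what produces the reading. In an idealized pore of radius r, surface tension pulls water upward with a force of 2πrγ cos θ, where γ is the surface tension and θ is the contact angle. The raised water weighs πr²hρg, where h is its height, ρ its density and g the acceleration due to gravity. Equating the two gives h = 2γ cos θ/(ρgr). Finer pores lift water higher, although they also conduct it more slowly. A packed blend has many pore sizes, so its front rises quickly at first and then creeps. Height over time thus measures the very property she wants to compare.

Wicking would be an inadequate test if the columns had to support a crop. Soybean wick-watered in sand and calcined clay grows stunted and shallow-rooted in bare PVC, and stays healthy with a polyethylene sleeve. In that system Turface wicks well, yet the plants develop dead leaf spots and often die. A grower should therefore line the pipes and test the clay to maturity. Her columns hold only the blends, however, and plant health enters nowhere in the balance of forces.

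The derivation does show what she must hold constant. Pore size depends on proportions and packing, so she should use the same sand, the same clay fraction by volume and the same tamping procedure throughout. Initial moisture affects wetting, so all blends should start equally dry. She should cover the bases with mesh, prepare three columns per blend, and stand them at the same depth in water kept at a constant level and temperature.

She should then record each front's height above the water surface, frequently at first and less often later, and compare the mean heights at two days. She can use unlined columns and choose the clay that lifts water highest.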